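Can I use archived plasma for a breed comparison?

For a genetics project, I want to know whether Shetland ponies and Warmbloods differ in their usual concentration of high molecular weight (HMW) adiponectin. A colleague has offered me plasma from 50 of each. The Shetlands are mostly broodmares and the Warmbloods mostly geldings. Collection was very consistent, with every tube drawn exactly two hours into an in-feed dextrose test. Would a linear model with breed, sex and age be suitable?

Best answer: Ask your colleague for the time-zero tubes before you fit anything. Dextrose raises HMW adiponectin, often by a fifth to a half at two hours, even though total adiponectin looks stable. Identical timing doesn't cancel this, because ponies, lighter animals and mares tend to respond more. Your Shetlands fit all three descriptions, so the meal could create a breed difference or hide one. Your model cannot tell a breed's resting level from its response.

Run that model on pre-meal plasma. If none exists, collect fresh samples from both breeds after at least three hours without hay or concentrates, ahead of any glucose meal or rich grazing.

If only some animals have both tubes, compute two-hour minus time-zero values, apply a Wilcoxon signed-rank test, and compare the rises in each breed with the breed gap. Don't turn this into a conversion factor, since individuals vary too much. Adjusting for insulin is also unlikely to help. With only the offered tubes, label your results as post-glucose concentrations and leave the resting comparison open.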